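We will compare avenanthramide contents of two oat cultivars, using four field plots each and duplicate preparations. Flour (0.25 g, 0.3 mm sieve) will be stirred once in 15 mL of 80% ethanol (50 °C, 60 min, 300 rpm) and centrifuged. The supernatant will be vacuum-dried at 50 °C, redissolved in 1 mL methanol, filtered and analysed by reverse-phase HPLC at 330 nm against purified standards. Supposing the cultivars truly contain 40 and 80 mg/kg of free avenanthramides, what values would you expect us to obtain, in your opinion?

Free avenanthramides are small phenolic amides that dissolve readily in warm aqueous ethanol. In flour ground to pass a 0.3 mm sieve, diffusion distances are short, and an hour of stirring at 50 °C should bring the particles close to equilibrium with the solvent. Recovery then depends mainly on how much solution stays with the pellet and how much analyte remains adsorbed to it.

The point worth checking is whether a single extraction leaves much behind. Here there are 60 mL of solvent per gram of flour, which is a large excess. A pellet from 0.25 g might hold roughly 0.3 to 0.5 mL of liquid, or about 2 to 3% of the extract. Adsorption could add a little, but 80% ethanol at this ratio strongly favours the solution. Solubility is no limit, since each portion contains only 10 or 20 µg. A second extraction would therefore probably recover just a few percent more, and that small proportional loss should be similar in both cultivars. One extraction is adequate for this comparison.

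The remaining steps suit these amounts. Vacuum drying at 50 °C is mild, and redissolving in 1 mL gives about 10 and 20 µg/mL in total, so the main forms should be easily measured at 330 nm against their standards. Average the duplicate preparations for each plot and use the four plots per cultivar as your replicates.

I would expect results close to the true contents, as a rough estimate 36 to 40 mg/kg for the first cultivar and 72 to 80 mg/kg for the second, allowing for small extraction and handling losses. Individual plots will scatter around those means, but the ratio should be very near two, and the method can be used as written.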